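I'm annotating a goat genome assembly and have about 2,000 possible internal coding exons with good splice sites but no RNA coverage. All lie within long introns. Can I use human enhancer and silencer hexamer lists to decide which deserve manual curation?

Yes, but compare each candidate with its own introns, since interior counts confuse real exons with favorable regions. Trim 3 bases off each end, and take 100 intronic bases per side, beyond the nearest 20 upstream and 6 downstream. For each list, find the motif-covered fraction of the exon (De) and combined flanks (Di). Calculate (De − Di) / max(De, Di), using zero when nothing matches. Favor positive enhancer and negative silencer scores, as pseudo-exons average near zero. The evidence is human, so set cutoffs using known goat exons and pseudo-exons.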